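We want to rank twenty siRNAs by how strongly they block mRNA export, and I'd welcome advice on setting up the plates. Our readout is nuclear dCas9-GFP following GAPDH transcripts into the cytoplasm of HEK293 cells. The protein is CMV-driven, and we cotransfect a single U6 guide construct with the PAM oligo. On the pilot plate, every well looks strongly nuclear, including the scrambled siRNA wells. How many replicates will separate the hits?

Put three to six complete U6–spacer–scaffold–terminator units on your guide plasmid before adding replicates, and turn dCas9 down with an inducible promoter if feasible. One unit probably cannot load all that CMV-driven protein. Empty dCas9 stays largely nuclear, mimicking blocked export in every well.

Next, test one, three and six units in scrambled-siRNA cells, since the best number for HEK293 is uncertain. Start ranking only when nucleoli fade, the background-corrected cytoplasmic-to-nuclear ratio clearly exceeds a copy-matched non-targeting guide, and the signal agrees with smFISH. Knockdowns will then have a signal to reduce.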